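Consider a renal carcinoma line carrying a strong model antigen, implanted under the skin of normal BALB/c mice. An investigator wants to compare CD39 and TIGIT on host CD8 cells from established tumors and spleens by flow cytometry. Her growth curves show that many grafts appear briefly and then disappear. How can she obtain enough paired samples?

Usable samples equal mice implanted multiplied by the fraction bearing tumors. Early CD8 killing lowers that fraction, even with larger inocula, but measurement requires CD8 cells only at harvest. Antibody wanes while antigen persists. Therefore, give 200 µg of depleting anti-CD8 intraperitoneally once, at inoculation. Every graft may establish, with plentiful CD8 cells displaying exhaustion markers about three weeks later. Evidence is narrow, so pilot against isotype.

Interrupting early immunity can nevertheless prevent cures by radiation plus anti-CTLA4. A three-week start is untested, so therapy experiments require undepleted treated controls and CD103 staining.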